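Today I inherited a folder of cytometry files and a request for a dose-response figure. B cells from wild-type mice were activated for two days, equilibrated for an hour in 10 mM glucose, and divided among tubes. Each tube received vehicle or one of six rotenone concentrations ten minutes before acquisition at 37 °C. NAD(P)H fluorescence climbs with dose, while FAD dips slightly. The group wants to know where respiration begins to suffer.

Can I take rising NAD(P)H to mean falling respiration? I would hesitate if these cells had lived with a defect such as impaired mitochondrial DNA replication. Those B cells can miss the NAD(P)H gain that comes with activation, leaving them with a higher redox ratio than controls although they respire less. Labs disagree on how widely that happens, so with such mutants I would check it using resting controls, defined glucose and an oligomycin response.

But these are wild-type cells that met rotenone ten minutes before reading. They all activated normally, and blocking complex I then left NADH unoxidized. The usual interpretation applies.

I'll gate live single B cells identically in every tube and take the median intensity in each channel. From those I'll calculate FAD/(NAD(P)H+FAD), subtract each mouse's vehicle value, and plot the change against log concentration. Both raw signals will go alongside it. A larger drop means stronger inhibition, and I'll report the lowest dose at which the ratio falls consistently below vehicle. The existing files are enough for this figure.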